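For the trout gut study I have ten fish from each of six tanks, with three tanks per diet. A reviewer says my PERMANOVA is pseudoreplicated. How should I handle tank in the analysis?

The reviewer is right: diet was assigned to tanks, so you have three replicates per diet. I'd average the fish's relative abundances within each tank, calculate distances between the six profiles and run PERMANOVA on those.

The catch is that six tanks can be split into two groups of three in only ten ways, so the smallest possible exact p-value is 0.1, however strong the effect. State this, and emphasise the effect size and an ordination showing all fish with their tank centroids.

Alternatively, keep all 60 fish and nest tank as a random factor within diet, which also estimates tank variation. PRIMER's PERMANOVA+ does this and offers Monte Carlo p-values when permutations are few, though these rest on extra assumptions. In vegan, you must permute whole tanks, which gives the same 0.1 limit. Avoid strata = tank, since shuffling within tanks cannot test diet. Simply adding tank to the adonis2 formula also fails, because diet is still tested against variation between fish.

For alpha diversity and key taxa, use mixed models with tank as a random intercept, which gives about four denominator degrees of freedom for diet.

You could reply: "We agree and have reanalysed the data with tank as the experimental unit. Because three tanks per diet limits the exact p-value to a minimum of 0.1, we report effect sizes and have tempered our conclusions."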